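In single-molecule experiments where a short labeled probe binds a gap in immobilized DNA, an unlabeled competitor complementary to that gap can shorten the probe's measured dwell time, even without a designed toehold. The usual model has the competitor only blocking empty gaps, so that events become rarer but last just as long. Where dwells shorten, that model overestimates them.

In an 8-nucleotide gap, with 100 nM of an 8-mer probe carrying one degenerate position, binding falls gradually as matched competitor rises from 100 to 600 nM. Both dwell time and localization counts end up markedly lower. A single-mismatch competitor suppresses binding much less. The dwell effect rests on limited evidence from crowded, high-magnesium buffer, and results differ between labs, so check it in your own system.

The cause is unsettled. The competitor may actively displace bound probe, or it may block rapid rebinding that otherwise merges several visits into one apparent dwell. The following steps apply either way.

1. In the buffer that you will actually use, titrate matched and single-mismatch competitors separately, including zero and your working concentration. One workable buffer includes 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide.

2. Fit the dwell distribution at each concentration, with two exponentials if needed. Plot the mean, τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where a₁ and a₂ are the fractions of events in each component.

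3. Count localizations and measure event frequency separately. Localizations reflect frequency multiplied by dwell time, so their decline alone does not show pure blocking. Use shorter exposures to check for missed brief events, and finish without competitor to check for lost sites.

4. To tell sequences apart, choose the concentration with the best contrast between matched and mismatched competitors. For 8-mers, use 100–200 nM probe with a threefold excess of competitor, and retune for longer or more degenerate probes. The matched competitor gives the fewest localizations, and you can use that readout without knowing how the drop arises.

Dwell shortening is not established for pure, fully matched probes, for uncrowded or low-magnesium buffers, or for ungapped targets. Run the same check in those cases, without presuming either outcome.

Let your measured dwells decide the model. If they stay flat while binding falls, a blocking model is adequate over that range. If they fall, use the values measured at your working competitor concentration, and do not assume that either these or the competitor-free values give the probe's intrinsic lifetime.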